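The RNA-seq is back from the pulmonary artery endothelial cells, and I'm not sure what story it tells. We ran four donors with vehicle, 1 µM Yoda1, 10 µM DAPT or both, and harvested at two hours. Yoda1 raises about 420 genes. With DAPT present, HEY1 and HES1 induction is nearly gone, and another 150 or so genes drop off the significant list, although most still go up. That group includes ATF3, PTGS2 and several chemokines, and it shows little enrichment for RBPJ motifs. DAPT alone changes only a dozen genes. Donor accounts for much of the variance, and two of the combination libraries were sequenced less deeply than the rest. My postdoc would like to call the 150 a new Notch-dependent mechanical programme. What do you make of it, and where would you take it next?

The near-complete loss of HEY1 and HES1 induction fits canonical Notch, but the data don't yet support a new programme. Losing significance doesn't show that a response has changed, especially with shallower libraries. My bet is that the 150 are largely a calcium-driven stress and inflammatory response. DAPT at 10 µM can partly reduce Yoda1-evoked calcium entry, so even a real loss of a quarter or a third needn't involve Notch.

I'd take it in this order:

1. Test the interaction. Fit donor + Yoda1 + DAPT + Yoda1:DAPT in DESeq2 or edgeR. Look at effect sizes and intervals, since four donors give limited power.

2. Plot the Yoda1 fold changes with and without DAPT for all 420 genes, by donor. Expect slight apparent attenuation from selecting on the Yoda1 result. If the shallow libraries drive the loss, sequence them deeper.

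3. If attenuation holds, run qPCR on ATF3, PTGS2 and two chemokines at 0.5, 1, 2 and 6 hours, with HEY1 as the control. DAPT's calcium effect may differ in your cells, so measure it at your doses and timing, including the sustained response.

4. Try the ADAM10 inhibitor GI254023X at 5 µM, then test Notch directly with NOTCH1 knockdown and dominant-negative MAML, because both proteases have other substrates. Call genes Notch-dependent if these reduce induction while sparing calcium entry. Weak RBPJ enrichment leaves indirect regulation possible.

5. Repeat under shear with PIEZO1 knockdown before calling it mechanical, since Yoda1 is a chemical stimulus.

If the first two steps show little, write it up as Yoda1 inducing Notch targets alongside a broader response that largely persists under DAPT.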